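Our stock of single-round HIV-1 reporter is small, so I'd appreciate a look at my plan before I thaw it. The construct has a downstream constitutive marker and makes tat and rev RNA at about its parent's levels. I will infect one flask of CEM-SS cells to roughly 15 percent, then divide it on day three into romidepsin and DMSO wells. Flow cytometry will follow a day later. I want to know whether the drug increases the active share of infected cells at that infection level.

Your drug and vehicle wells all come from one infected flask, so they start with the same infection level and the same distribution of proviruses per cell. One inoculum is enough for your question.

Dose causes trouble when separately infected cultures are compared, as when ranking constructs. A higher inoculum lowers the latent fraction in unstimulated CEM-SS cells, so those comparisons need titration and matched total infection. The other common concern is a marker between the tat/rev exons, which can deplete Tat and Rev and mimic latency. That result varies among labs, which is why people check the RNA against the unmodified parent and move the cassette downstream if it is much lower. Your construct already meets that standard.

Mix the flask well and dispense replicate wells, keeping the final DMSO concentration equal. Gate on live single cells, and divide the number expressing the LTR reporter by the number infected. If that fraction is consistently higher with romidepsin, conclude that the drug increases active infection at this infection level.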